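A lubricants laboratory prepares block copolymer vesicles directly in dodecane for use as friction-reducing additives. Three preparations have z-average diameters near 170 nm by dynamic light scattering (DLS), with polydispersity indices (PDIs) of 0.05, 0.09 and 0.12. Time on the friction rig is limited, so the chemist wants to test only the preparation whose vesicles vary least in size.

**1. Can she choose from these readings, and what should she do first?**

She cannot choose yet. PDI is extracted from a small curvature in a signal weighted toward the strongest scatterers. A trace of aggregate raises it, while many small spheres may hardly move it. The 0.05 preparation could thus be the broadest, and √PDI has no fixed conversion to the true width. She should first examine all three by transmission electron microscopy (TEM), looking for spheres, worms and widely differing vesicles. Weakly scattering spheres can escape X-ray analysis too.

**2. How does she obtain a number worth ranking?**

She measures small-angle X-ray scattering (SAXS) on dispersions of about 1% w/w. With R as the radius to the membrane's midpoint, the data should extend below q ≈ π/R. Repeated fringes point to similar radii, whereas blurred minima suggest varied ones. The dip near 2π/T reports the membrane thickness T and must be kept distinct.

She then fits a vesicle model, giving R and T their own Gaussian distributions and holding the stabilizer's radius of gyration at Rg = √(contour length × Kuhn length/6), using values for her oil-soluble block. Instrumental smearing also blurs minima, so she models it or drops the affected points beside the beamstop. Clustered or multilamellar vesicles need a different model.

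The deciding number is σR/R, the standard deviation of the radius divided by its mean. She picks the vesicle-only preparation with the lowest value. Around 15% is fairly narrow and around 30% is broad, although these guides come from one aqueous polymer family and should be checked against her images.

**3. How can she check the size, and what if SAXS is unavailable?**

She compares 2(R + T/2 + 2Rg) with the z-average. A match supports the diameter without proving uniformity, and DLS may read tens of percent higher for large, broad populations. Lacking SAXS, she should measure several hundred vesicles per preparation, by cryo-TEM if her solvent permits, because drying deforms them. DLS alone lets her quote z-average and PDI, with uniformity and ranking stated as undetermined.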